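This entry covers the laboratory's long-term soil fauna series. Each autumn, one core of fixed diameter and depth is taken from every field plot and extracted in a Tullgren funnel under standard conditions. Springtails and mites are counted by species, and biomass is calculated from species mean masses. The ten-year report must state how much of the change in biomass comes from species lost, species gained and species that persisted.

1. Divide each core's N animals into two sets. Draw k from a Poisson distribution with mean N/2, accepting only values from 1 to N − 1. Allocate k animals randomly, without replacement, to A and the remainder to B. Never build the baseline by reshuffling pooled years, because preserving annual totals makes a general decline look like noise.

2. Partition A against B, then B against A. Species confined to the first set contribute their biomass as a negative loss, those confined to the second contribute gain, and shared species account for the rest. Label these results lag zero. They are the essential control, since animals from one core cannot differ through change over time.

3. Partition between years with those very sets, pairing A with A and B with B. Quote biomass per half-core. Whole cores overlook fewer species, so they cannot be judged against this control.

4. Start from each of the first five years, retaining lags with two or more year pairs. This stops one odd autumn from dominating.

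5. Regress each component on lag, controls included, with random effects for plot, starting year and comparison year. Apply sign(x)√|x| to responses if residuals are heavy-tailed. Departure from the lag-zero level is the evidence of change.

6. Fit 1,000 random subsets in which each plot-year appears at most once, because reused cores are not independent. Give the median and the 2.5th and 97.5th percentiles.

7. Test robustness by dropping the controls, shifting the starting window, and excluding species found in under 10% or 30% of plots. Graph controls and coverage, roughly 1 − singletons/N, by year, since noise changes as populations thin.

8. Compare the controls with duplicate cores where possible. Support for artificial replicates is limited, and soil animals clump, which can make halves too alike. Splitting also misses weather effects on capture. Describe lost species as undetected, since they may still be present.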